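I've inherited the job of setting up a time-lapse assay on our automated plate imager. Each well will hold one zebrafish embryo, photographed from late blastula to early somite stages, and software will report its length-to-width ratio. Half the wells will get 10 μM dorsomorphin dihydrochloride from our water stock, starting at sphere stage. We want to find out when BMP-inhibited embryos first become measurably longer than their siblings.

The routine way to load a plate is to pipette in intact eggs, but chorions reportedly blunt this treatment considerably. A different dish and camera won't change that. I could get overlapping curves and conclude that elongation starts late or never happens.

I'll therefore dechorionate before loading. At around 3 hours, embryos for both halves of the plate get 0.5 mg/mL pronase, just until the first chorions crumple, followed by three E3 washes. I'll coat the wells thinly with 1% agarose and pre-equilibrate them with their final solutions, using 1 μL of 10 mM stock, or water, per mL of E3. At sphere I'll lower undamaged embryos into filled wells with a wide, fire-polished pipette, keeping them away from air. The plate stays at 28°C, dark between frames. Moderate dorsalization is what I should see.

Intact eggs would be quicker to load, and only one lab has described the problem, with no figures attached. On the first plate I'll reserve some drug and water wells for intact clutchmates, then compare how often and how severely each group dorsalizes.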